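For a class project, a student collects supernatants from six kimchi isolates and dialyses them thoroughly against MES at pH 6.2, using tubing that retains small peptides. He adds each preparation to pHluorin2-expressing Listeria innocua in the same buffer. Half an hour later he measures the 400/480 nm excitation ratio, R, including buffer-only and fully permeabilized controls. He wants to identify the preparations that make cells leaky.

Score the preparations directly from the ratios already measured.

Question 1. When would that be unsafe?

Answer. Sour, lactate-laden supernatants can wipe out both fluorescence peaks despite buffering, hiding or mimicking damage. They require neutralization and a 440 nm reading to verify the trough.

Question 2. Does that apply here?

Answer. No. Dialysis removed the lactate and set the pH to 6.2.

Question 3. Which preparations count as active?

Answer. Those leaving at most 50% of cells intact qualify, calculated as 100 × (R − Rpermeabilized)/(Rbuffer − Rpermeabilized). Negatives describe only the retained material, at this dose, against this sensor.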